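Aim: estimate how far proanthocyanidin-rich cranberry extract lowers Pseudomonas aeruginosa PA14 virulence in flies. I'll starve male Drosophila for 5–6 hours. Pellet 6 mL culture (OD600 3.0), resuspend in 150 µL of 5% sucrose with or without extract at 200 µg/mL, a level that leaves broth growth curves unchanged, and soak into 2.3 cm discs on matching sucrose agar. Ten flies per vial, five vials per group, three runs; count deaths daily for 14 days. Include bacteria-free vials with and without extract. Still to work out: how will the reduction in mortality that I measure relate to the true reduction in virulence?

Fewer deaths will reflect lower virulence as long as both groups swallow similar numbers of live bacteria, so I would look first at survival on the discs. Broth growth doesn't strictly establish survival on sucrose, but you are concentrating the culture fortyfold, to an OD of about 120. That puts roughly ten billion cells or more against 30 µg of extract in the suspension. A concentration that doesn't slow a dilute culture is unlikely to kill much of that mass, even with more diffusing from the agar. Proanthocyanidins bind cell surfaces, so the free concentration should, if anything, be lower. Explaining substantial protection would probably take a severalfold loss of viable cells, which is unlikely here.

The extract could also deter feeding, since tannins can be aversive, and your bacteria-free vials would reveal only deterrence severe enough to kill. However, this is 0.02% extract, partly bound to bacteria, in 5% sucrose offered to starved flies with no other food. Continued exposure to such a heavy inoculum should make a modest difference in intake a minor influence. Disc counts and a short dyed-food assay would document both points, but I wouldn't expect either to change the reading.

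Your measured reduction should therefore be a reasonable estimate of how much the extract lowers PA14's ability to kill flies under these conditions, with no strong reason to expect inflation from a smaller dose. The bacteria-free groups will show any background toxicity or survival benefit. Use the full daily survival curves, because protection may appear as delayed death even if both groups are mostly dead by day 14. The figure applies to this extract exposure and infection model, and it won't by itself distinguish suppression of bacterial virulence factors from protection of the fly's gut.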